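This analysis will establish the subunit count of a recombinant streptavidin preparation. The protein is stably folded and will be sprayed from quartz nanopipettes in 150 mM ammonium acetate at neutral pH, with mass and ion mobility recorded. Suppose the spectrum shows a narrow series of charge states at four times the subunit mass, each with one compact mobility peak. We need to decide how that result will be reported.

Ionic strength becomes a concern when compact ions are wanted from a disordered protein with oppositely charged ends. In such a chain, even additional ammonium acetate can shift nanopipette-sprayed ions towards extended forms. Streptavidin has a stable fold, and our question is its stoichiometry, for which ordinary ammonium acetate concentrations are right. No low-salt series is needed.

We will keep the 150 mM buffer, assign the charge states, calculate the intact mass and divide by the subunit mass. If the ratio is four, we will report a tetramer.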